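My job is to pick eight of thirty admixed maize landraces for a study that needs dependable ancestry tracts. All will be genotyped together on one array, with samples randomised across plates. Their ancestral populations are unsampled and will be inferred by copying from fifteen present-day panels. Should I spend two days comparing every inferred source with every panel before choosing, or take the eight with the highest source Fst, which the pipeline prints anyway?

Batch effects are the obvious worry, but one array and randomised plates should keep them from favouring any landrace.

What bothers me more is that the convenient number describes the targets, while the sorting is done by references. A reference equally similar to both targets casts no useful vote, however unlike each other they are. So I could select a landrace with very distinct ancestors that none of my fifteen panels separates, and discard one with cleaner tracts.

That is probably why, in humans, Fst between inferred sources can show next to no relation to expected accuracy. For maize it's only a suspicion, but worth two days. I'll get Weir–Cockerham Fst for every source and panel, using site-specific counts. Each panel's squared difference between its two values, divided by their mean and averaged over panels, gives Rst. It is only a modestly better indicator, so I'll shortlist landraces that rank well on both Rst and expected accuracy, then check the shortlist by simulating admixture with the true sources left out of the donors.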